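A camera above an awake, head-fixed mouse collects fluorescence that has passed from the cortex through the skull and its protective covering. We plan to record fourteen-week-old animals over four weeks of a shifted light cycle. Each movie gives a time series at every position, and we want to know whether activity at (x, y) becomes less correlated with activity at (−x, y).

A correlation requires two usable signals. If defects in the covering hide a fraction f of pixels, independently on each side, the surviving fraction of pairs is (1 − f)². Hiding a tenth of the field therefore loses nearly a fifth of the pairs.

Longer recordings cannot recover them, because the defects stay put. Thus f must be minimized during surgery, while the covering is liquid. Cyanoacrylate and methacrylate set spontaneously, sometimes before their flaws become visible. We need a material that lets inspection finish before hardening begins.

The UV-cured adhesive NOA61 meets that condition. Apply a central drop to dry skull, add a coverslip, fill from the perimeter, and remove all bubbles under magnification. Then shield the eyes and cure until solid, avoiding prolonged exposure.

Transparency must also last. That argues against urea/detergent clearing, which commonly declines within weeks, while EDTA contributes no measurable improvement in vessel visibility.

The geometry is general, but experience with these materials is mixed. Check yours by measuring f weekly as obscured area over window area, and discard both members of affected pairs.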